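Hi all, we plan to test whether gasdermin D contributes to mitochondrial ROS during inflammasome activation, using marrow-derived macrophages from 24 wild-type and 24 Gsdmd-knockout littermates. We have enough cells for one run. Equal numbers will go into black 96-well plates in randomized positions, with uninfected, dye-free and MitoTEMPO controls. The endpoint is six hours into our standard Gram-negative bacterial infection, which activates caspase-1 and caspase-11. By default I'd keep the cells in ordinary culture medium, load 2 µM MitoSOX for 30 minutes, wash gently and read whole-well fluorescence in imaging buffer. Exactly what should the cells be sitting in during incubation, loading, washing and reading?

I need whole-well fluorescence to mean the same thing in both genotypes. Randomization handles plate position, dye-free wells handle autofluorescence, and equal seeding gives me equal starting numbers. But six hours of caspase-1 and caspase-11 activation could rupture many wild-type macrophages while largely sparing the knockouts. Ruptured cells load and retain dye differently, and their remains can be lost even with gentle washing. I could get a convincing genotype difference, or erase a real one, simply through unequal lysis.

Would the controls expose that? Uninfected wells do not undergo pyroptosis, and MitoTEMPO would suppress the signal from whichever cells remain. Twenty-four mice per group would only make the bias more precise. Normalizing to surviving cells would still leave me comparing selected wild-type survivors with most of the knockout population. With one run, I need to limit rupture as it happens.

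Glycine at about 5 mM suppresses the terminal, NINJ1-dependent membrane rupture while leaving caspase activation and gasdermin D pore formation intact, so it preserves the process I want to test. Ordinary media contain only about 0.1 to 0.4 mM. Protection is reversible, which means a glycine-free wash or reading buffer could undo it at the last moment. Glycine does not keep the cells healthy or seal their pores, so altered dye entry, mitochondrial depolarization and oxidized dye binding nuclear DNA could still distort the signal.

Unequal lysis is too likely for me to use the default. I would add 5 mM glycine at every stage, for both genotypes and all controls: in culture medium from the start of infection, in warm HBSS with calcium and magnesium for the 30-minute load with 2 µM MitoSOX, in the same HBSS for every wash, and in phenol-red-free imaging buffer for reading. I would also image the wells immediately afterwards, and attribute a difference to mitochondrial ROS only if cell retention is comparable and the signal is not predominantly nuclear.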